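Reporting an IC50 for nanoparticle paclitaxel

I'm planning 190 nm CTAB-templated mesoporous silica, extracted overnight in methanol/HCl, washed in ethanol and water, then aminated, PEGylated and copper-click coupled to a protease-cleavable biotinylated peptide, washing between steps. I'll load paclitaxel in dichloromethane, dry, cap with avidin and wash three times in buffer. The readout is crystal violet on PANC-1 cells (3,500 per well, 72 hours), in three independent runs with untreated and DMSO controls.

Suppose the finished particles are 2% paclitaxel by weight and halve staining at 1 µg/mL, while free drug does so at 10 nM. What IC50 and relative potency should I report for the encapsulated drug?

First I need both results in the same units. At 2% loading, 1 µg/mL of particles supplies 20 ng/mL of paclitaxel. With a molecular weight of 854, that is about 23 nM.

Before crediting the drug, I wonder about the carrier, since untreated and DMSO controls don't test it. CTAB is the strongest suspect, because it harms cells at roughly micromolar concentrations. But 1 µM CTAB is 0.36 µg/mL, so it would have to make up about a third of the particle mass. After acid extraction and all those washes, even 1% seems generous, and that gives only about 27 nM. Copper at an equally generous 1% gives about 0.16 µM, well below the tens of micromolar or more usually needed. Coated silica itself generally needs tens to hundreds of µg/mL, and dichloromethane remaining after drying and washing is negligible at this dose. Empty particles would be a reasonable confirmation, especially at the top of the curve, but I expect them to be inactive at 1 µg/mL. Meanwhile, the paclitaxel present is already more than twice what is needed to halve staining as free drug.

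I also consider incomplete release. If only around 40% became available, that could explain the whole gap. However, that is part of the formulation's performance, so it doesn't invalidate an IC50 expressed as total drug added. It just means I can't infer the released concentration or the release mechanism from this number.

I would report an IC50 of about 23 nM paclitaxel equivalents (1 µg/mL particles at 2% w/w), against 10 nM for free paclitaxel, measured by crystal violet in PANC-1 cells at 72 hours. The relative potency is about 0.43, meaning that the encapsulated drug needs roughly 2.3 times the concentration for the same effect.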